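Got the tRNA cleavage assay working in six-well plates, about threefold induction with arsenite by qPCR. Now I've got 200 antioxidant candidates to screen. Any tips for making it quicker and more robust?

I'd switch to menadione, because arsenite may trigger cleavage independently of oxidation, so you could miss good antioxidants. This may not hold in your cells, so first compare arsenite and menadione (start at 100 µM for two hours), each with and without 5 mM neutralized N-acetylcysteine, your positive control. Expect it to block only menadione. Confirm with a non-thiol antioxidant, since thiols can react with either stressor directly.

Move to 96-well plates and a direct lysis RT-qPCR kit, since extraction will be your bottleneck. Confirm that induction survives the change, using half a plate each of vehicle and stressor. Threefold is only about 1.6 cycles, so aim for a standard deviation below 0.2 cycles, optimizing dose and time if needed. If your assay requires end repair and ligation, use plate-based purification that retains small RNAs.

I'd screen at 10 µM with a one-hour pretreatment and matched DMSO, in two independent runs. Fill edge wells with PBS and include six unstressed and six stressor-only wells per plate, which makes five plates per run. Use a multichannel pipette, one cell batch and single-use stressor aliquots. Normalize to a stable small RNA, then to each plate's controls.

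Retest your best 10 to 20 compounds with a dose response, a viability assay and a second oxidant (peroxide alone may give few halves), then confirm the survivors by northern.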